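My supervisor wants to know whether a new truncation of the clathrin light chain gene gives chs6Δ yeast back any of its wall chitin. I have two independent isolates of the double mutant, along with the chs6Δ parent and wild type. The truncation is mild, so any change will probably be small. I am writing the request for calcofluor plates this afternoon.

I'll request synthetic complete plates with 70 mM potassium phosphate, pH 7.0, with and without 50 µg/mL calcofluor. The buffer keeps the dye from precipitating. YPD at this dose could conceal a small recovery, and YPD at 100 µg/mL could inhibit a trafficking mutant that has recovered nothing. Synthetic medium reportedly boosts chitin, which may expose the difference. I'll spot tenfold dilutions beside chs6Δ and look for dye-dependent inhibition. Since the evidence is slim, I'll check the dose with the weak suppressor chs6Δ apl6Δ and confirm by measuring chitin.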